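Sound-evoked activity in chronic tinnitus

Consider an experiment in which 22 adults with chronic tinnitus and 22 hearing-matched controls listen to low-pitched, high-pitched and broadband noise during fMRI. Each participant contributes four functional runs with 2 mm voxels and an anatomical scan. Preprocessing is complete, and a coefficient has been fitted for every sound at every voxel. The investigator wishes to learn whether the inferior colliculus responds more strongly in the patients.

It is tempting to trace each colliculus, average its best voxels and expect any bias to be equal in both groups. However, the boundary can influence patients more than controls. An increase obtained this way may disappear when the same scans are measured with a common template and a fixed voxel set. At this resolution a template colliculus contains roughly 30 voxels, so its top tenth is only three. The outline appears to be the weightier choice and must be varied by itself.

1. Declare the primary analysis. Prepare an atlas-based mask and individual masks drawn blind to group.
2. Inside each mask, choose the top 10% of voxels by each sound's t-statistic, and again by one omnibus F-test of all sounds against baseline. Use the F-selected set for comparing sounds or estimating connectivity, so that the voxels stay the same.
3. Guard against selection bias by adding a whole-mask average, or by selecting in two runs and measuring in the other two.
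4. For each combination, compute percent signal change as 100 × mean condition coefficient / mean baseline signal in those voxels.
5. With identical participants and statistical model, report both means, their difference and its confidence interval each time. Alter only one choice per comparison.
6. Compute hand-drawn minus template amplitude for every participant and compare this quantity between groups. This tests the group-by-method interaction, which a change in significance does not.
7. Where versions disagree, compare the groups on mask volume, registration and temporal signal-to-noise, and confirm that selected voxels lie within the nucleus.

Claim an increase firmly only when its direction and approximate size persist across outlines. Otherwise, call it method-dependent. The evidence for this sensitivity is limited and its cause unknown: generous tracings may include vessels, while templates may miss misaligned peaks. Even a consistent increase could reflect reduced sound tolerance instead of tinnitus.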